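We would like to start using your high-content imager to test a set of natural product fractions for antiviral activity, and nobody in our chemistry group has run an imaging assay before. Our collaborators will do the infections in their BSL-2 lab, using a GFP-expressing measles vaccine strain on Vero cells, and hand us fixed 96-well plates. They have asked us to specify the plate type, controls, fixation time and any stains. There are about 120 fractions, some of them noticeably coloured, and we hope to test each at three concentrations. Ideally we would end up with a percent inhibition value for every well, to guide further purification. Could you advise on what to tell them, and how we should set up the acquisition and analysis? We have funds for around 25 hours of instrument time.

This should fit comfortably into 25 hours. I'd measure GFP-positive area, because measles fuses cells and makes individual counts unreliable, with nuclear counts to flag toxicity. Ask your collaborators for the following:

- Use black, clear-bottom, tissue-culture-treated imaging plates, with about 10,000 cells per well and PBS in the outer wells.
- Run a pilot to find a virus dose giving 30 to 50% GFP coverage at about 48 hours, and fix no later than the GFP peak.
- Test 50, 10 and 2 µg/mL, keeping DMSO constant at 0.5% or less.
- Include four infected vehicle wells, four uninfected wells and four with a known inhibitor, such as ERDRP-0519, on every plate.
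- Fix in 4% formaldehyde for 20 to 30 minutes, or their validated inactivation time, avoiding methanol, which destroys GFP fluorescence.
- Wash, stain with 1 µg/mL Hoechst 33342, and deliver sealed in PBS, cold and dark.

Duplicates need 16 plates. Image both channels at 4x or 10x, covering most of each well with fixed exposures. Allow three hours for setup and roughly eight for acquisition, leaving time for retests.

Set the GFP threshold from uninfected wells and subtract their background. Percent inhibition is then 100 × (1 − sample area/mean vehicle area). Aim for a Z′ above 0.5, and flag wells losing over 30% of their nuclei.

Dying syncytia (fused cells) can lose GFP while still attached, which could hide inhibition. This may not happen with your virus, so check the pilot's vehicle wells for clusters of nuclei without GFP. If they're common, fix earlier, or detect syncytia from Hoechst alone and report them alongside GFP area.

Washing removes most colour, but retest hits on uninfected cells to check autofluorescence and toxicity before purifying further.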